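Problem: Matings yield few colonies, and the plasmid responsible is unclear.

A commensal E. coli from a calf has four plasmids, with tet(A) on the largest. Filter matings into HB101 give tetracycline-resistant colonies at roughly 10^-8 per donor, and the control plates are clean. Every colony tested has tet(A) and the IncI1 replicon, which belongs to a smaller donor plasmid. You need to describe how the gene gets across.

Repeat the mating with three counterselectable recipients of different lineages before typing anything else. Rare transfer can involve rearrangements, and each recipient may yield a different selection of them. Even HB101 and DH5α, both recA⁻, can disagree, so further HB101 colonies could leave a route hidden.

Split each of four independent donor cultures among HB101, DH5α and a non-K-12 strain. Test 20–30 colonies per recipient, drawn across matings, for tet(A) and all four replicons. Not every laboratory sees a recipient effect, so tabulate the strains separately to check, and add another if they conflict.

Compare restriction patterns with the donor's. A slightly enlarged IncI1 plasmid bearing tet(A) suggests transposition, while two replicons on one molecule indicate fusion.

Next, transform each product into one plasmid-free host and mate it into both a shared recipient and the strain that first received it. A steep rise in frequency suggests that rearrangement was the slow step. No transfer suggests a missing helper. Confirm by testing the original tet(A) plasmid alone, with that helper and with a transfer-defective helper, giving detection limits for negatives.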